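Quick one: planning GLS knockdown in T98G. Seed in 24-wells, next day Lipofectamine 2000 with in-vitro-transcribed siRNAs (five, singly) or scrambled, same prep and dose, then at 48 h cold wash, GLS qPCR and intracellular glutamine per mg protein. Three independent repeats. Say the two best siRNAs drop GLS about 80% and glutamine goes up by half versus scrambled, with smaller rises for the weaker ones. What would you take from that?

I'll start with glutamine in the medium, where a little decays to pyroglutamate and some enters the cells. Inside, it can leave again, go into protein, nucleotides or hexosamines, or become glutamate through GLS. Narrowing that major exit should enlarge the pool. But in-vitro-transcribed siRNAs can carry 5′ triphosphates that trigger interferon, slowing growth and sparing glutamine independently of GLS. The scrambled RNA shares that chemistry and dose, so a sequence-specific response would have to happen to track knockdown across five siRNAs. I find that unlikely.

Next comes the wash, where glutamine can leak out or be carried over. A microlitre of medium holds roughly 2 to 4 nmol, comparable to a well's entire intracellular pool, so rinsing matters. Quick, thorough cold washes dilute that residue by orders of magnitude while slowing efflux. Any remainder should be similar between wells and would tend to shrink the fold change.

During extraction, protein-bound glutamine stays behind, and some free glutamine may cyclise or hydrolyse, but prompt, cold processing that stops enzymes keeps those losses small and shared. Finally, I divide by protein. Knockdown may leave fewer cells, but lost cells take both glutamine and protein with them. To manufacture a 50% rise, protein per cell would have to fall by a third with glutamine unchanged, or substantial carryover would have to coincide with much emptier wells. Neither seems likely at 48 hours, and markedly lower protein yields would flag both.

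I'd take the result as good evidence that GLS knockdown raises intracellular glutamine in T98G, by about half at 80% mRNA knockdown, most likely because less is converted to glutamate. Two strong siRNAs agreeing, with weaker ones giving smaller rises, supports an on-target effect. This measures pool size, so saying how far glutaminolysis fell would take labelled glutamine tracing.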